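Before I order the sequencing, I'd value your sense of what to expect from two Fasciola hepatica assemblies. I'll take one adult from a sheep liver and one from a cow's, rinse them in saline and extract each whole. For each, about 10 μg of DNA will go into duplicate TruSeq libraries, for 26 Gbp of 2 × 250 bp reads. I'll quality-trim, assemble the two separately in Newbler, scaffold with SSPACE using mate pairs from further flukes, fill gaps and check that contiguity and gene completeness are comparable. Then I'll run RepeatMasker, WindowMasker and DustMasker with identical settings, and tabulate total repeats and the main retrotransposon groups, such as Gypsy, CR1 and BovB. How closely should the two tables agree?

The main thing that could separate your tables biologically is host material. A saline rinse leaves blood and tissue in the fluke's gut, and both sheep and cattle are rich in BovB. However, their red cells have no nuclei, ingested DNA is being digested, and an adult fluke contributes a great many nuclei of its own. Your 26 Gbp gives roughly 20-fold coverage of a 1.2–1.3 Gb genome. Even if host DNA made up 1–5% of the reads, it would cover the host genome only about 0.1–0.5-fold, which is too thin for much assembly.

High-copy host repeats could still assemble, but they would largely collapse into a few short contigs. Shifting a table entry by one percentage point takes about 12 Mb of assembled sequence, far more than that is likely to supply. Fasciola also has its own RTE/BovB-type elements, so a substantial BovB entry would not itself indicate contamination. Any near-identical matches to ruminant sequence on isolated contigs are easy to screen out.

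The other consideration is that Newbler will collapse or omit some young fluke repeats, and differences in heterozygosity can affect how much is retained. With matched reads, methods and assembly quality, this should mostly shift both tables together. Mate pairs from other flukes mainly contribute order and gaps, so calculate percentages over non-N bases. Both totals may understate the true repeat content while still being comparable.

I would expect close agreement, since these are members of one species and the host does not alter their inherited repeats. As rough estimates, totals should fall within one to three percentage points, with the main retrotransposon groups in much the same order and each within about a point. Expect around half the assembly or more to be repetitive if you use a shared Fasciola-specific library, and less with a generic one. I would order the sequencing and treat small differences as assembly variation.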